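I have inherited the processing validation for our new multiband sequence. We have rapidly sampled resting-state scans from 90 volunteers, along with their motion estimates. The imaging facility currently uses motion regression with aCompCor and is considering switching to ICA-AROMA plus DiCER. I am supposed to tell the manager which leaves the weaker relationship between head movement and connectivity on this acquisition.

Faster sampling still leaves ICA with a random starting point. I cannot count on 90 volunteers to cancel that, especially with DiCER amplifying it, so a single comparison might pick the wrong pipeline. I will queue ten independently seeded cohort runs, rebuilding every stage from ICA onward and scoring each separately. The manager gets their mean and range beside aCompCor's single score. If that score sits inside the range, I will call the ranking run-dependent. Existing evidence is single-band only, so I need these runs to learn our own spread.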